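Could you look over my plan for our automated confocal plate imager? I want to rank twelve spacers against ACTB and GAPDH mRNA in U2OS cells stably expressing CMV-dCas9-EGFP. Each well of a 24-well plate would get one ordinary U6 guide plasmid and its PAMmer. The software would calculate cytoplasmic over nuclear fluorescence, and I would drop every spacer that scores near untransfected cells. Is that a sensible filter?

That filter could throw away usable spacers. In these cells, guide dose can limit dCas9 movement into the cytoplasm, and a single cassette can give no obvious labeling of either transcript. Automated imaging doesn't remove that limitation.

Before screening, take one spacer per transcript and build mCherry-marked plasmids carrying one, three and six tandem U6 cassettes. Make non-targeting versions at the same copy numbers. Deliver each with PAMmer, holding total plasmid at 500 ng per well, and scan after 24 hours.

Have the software select mCherry-positive cells and export absolute cytoplasmic intensity as well as your ratio. With a usable spacer, expect the ratio to climb and nucleolar signal to fade as copies increase. Extra guide might also free dCas9 from nucleoli without RNA binding, so score against the matching non-targeting wells and count an equal shift as nonspecific. If all wells stay flat, check delivery, PAMmer, spacer and dCas9 level.

Confirm targeting by smFISH, then rank all twelve at a copy number that gives adequate labeling above control.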